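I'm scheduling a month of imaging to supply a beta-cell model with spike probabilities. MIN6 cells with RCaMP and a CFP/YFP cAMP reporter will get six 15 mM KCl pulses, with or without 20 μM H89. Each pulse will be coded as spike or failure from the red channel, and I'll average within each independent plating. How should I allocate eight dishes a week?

Pseudoreplication would normally be my first question, but you already treat the plating as the unit. Before counting dishes, think about turning a graded signal into yes or no when one group may have smaller signals. Events that slip under the detection threshold get entered as failures, so a change in size masquerades as a change in frequency. Your H89 spike probability would come out too low, perhaps zero, and the model would inherit that error however many weeks you ran.

RCaMP can show nothing in H89-treated MIN6 cells that are still spiking to KCl, probably owing to its roughly micromolar Kd. I would therefore give four dishes a week to your present pairing and four to sister cells expressing RCaMP plus YC-Nano50, a CFP/YFP indicator with a Kd near 50 nM. Those cells must lack the cAMP reporter. Treat two dishes in each set, maintaining H89 from before the first pulse through all washes. Once both indicators follow every untreated pulse, take the probabilities for both conditions from YC-Nano50. Count only reversible, pulse-locked rises above buffer-exchange responses, and label the values as coming from parallel cells.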